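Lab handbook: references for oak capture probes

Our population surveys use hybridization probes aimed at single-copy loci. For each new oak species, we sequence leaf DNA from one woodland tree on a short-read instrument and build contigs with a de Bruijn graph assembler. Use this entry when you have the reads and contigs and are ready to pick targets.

1. Derive expected size, depth, and heterozygosity from read k-mers. Near or above 1% heterozygosity, fragmented drafts can swell by half, making single loci look duplicated.
2. Try neighboring assembler settings, because tiny changes can shatter a draft. Deleting small contigs cannot recover the loci it loses.
3. Realign the reads, deduplicate, and calculate depth and SNPs per base. Low values alongside surplus length suggest separated alleles.
4. Pick targets from a contiguous draft meeting expectations. Avoid regions where both values run high, as these may be merged paralogs.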